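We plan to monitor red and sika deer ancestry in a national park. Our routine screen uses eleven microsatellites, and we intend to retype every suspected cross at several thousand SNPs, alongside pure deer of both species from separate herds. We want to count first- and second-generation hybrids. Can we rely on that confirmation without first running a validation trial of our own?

Yes. Thousands of SNPs, with pure references of both species, separate pure animals from recent hybrids. The procedure follows from inheritance.

A calf receives one copy of each autosomal locus from each parent. The fraction of loci carrying one red and one sika copy is therefore zero in a pure deer, one in an F1, and about a half in an F2 or first backcross. Overall sika ancestry distinguishes those last two, averaging a half in an F2 and a quarter or three quarters in a backcross. Genome-wide SNPs measure these large differences closely.

Your screen's count has two sources. If h is the true hybrid fraction, s the share of hybrids detected and f the share of pure deer miscalled, then:

fraction flagged = hs + (1 − h)f.

With no hybrids at all, you still flag f. Small microsatellite panels can have an f high enough to mimic a hybrid zone, so screening calls start out as putative.

Run the suspects' and references' SNP genotypes together in NewHybrids or Structure, and count the hybrids confirmed there.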